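A transcription factor that is barely represented on day five of a pooled stem cell screen is easily written off. It may be among the most potent. Cells that it pushes to differentiate on the first day grow slowly, die more often and are swamped by their neighbours.

A week-old blood culture can likewise suggest that low oxygen never curbs interferon from natural killer cells. It does so at day three, but the comparison later flips, probably because dividing controls produce less. Both readings mistake the final state for the history.

**Worked case**

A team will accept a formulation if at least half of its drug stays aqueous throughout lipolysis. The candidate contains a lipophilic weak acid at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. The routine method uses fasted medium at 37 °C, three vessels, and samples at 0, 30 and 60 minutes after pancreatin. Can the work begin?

The criterion applies to every moment, yet the first half hour goes unwatched, which is long enough for a change to appear and be undone. The aqueous loss corresponds to the early cellular response, and redissolution to the growth that obscures it. The error favours acceptance, so a failing candidate could pass.

The method needs another sample first. A formulation of this kind can be at its best during dispersion and its worst just after digestion begins, as drug collects in dense oil and precipitate before partly returning. Early digestion products may briefly overload the medium, although this is unconfirmed. Draw the zero sample just before enzyme, add one at about 5 minutes, and inhibit lipase immediately. Keep the oil out of the assayed supernatant, and apply the criterion to the lowest value.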